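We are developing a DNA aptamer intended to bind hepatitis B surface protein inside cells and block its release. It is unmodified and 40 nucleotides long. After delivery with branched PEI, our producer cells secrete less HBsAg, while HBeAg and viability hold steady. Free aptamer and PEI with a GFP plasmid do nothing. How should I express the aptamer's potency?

Express it against an unrelated, unmodified, single-stranded 40-mer complexed at the same dose and PEI-to-DNA mass ratio. Even irrelevant DNA of that length can produce your whole pattern with branched PEI, removing about half the secreted HBsAg. Your present controls cannot detect this, and neither would PEI alone. Evidence across cell lines is sparse, so titrate both complexes in yours. At each dose, calculate 1 − aptamer signal/control signal, and show both against untreated cells. Then check that the aptamer's advantage persists with another carrier, verifying uptake fluorescently.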